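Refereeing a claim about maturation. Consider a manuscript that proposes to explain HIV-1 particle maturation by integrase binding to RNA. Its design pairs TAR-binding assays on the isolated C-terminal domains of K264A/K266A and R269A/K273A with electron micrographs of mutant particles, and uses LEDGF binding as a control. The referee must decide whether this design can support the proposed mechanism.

Request a direct test of INI1 binding. In the isolated domain, both mutants lose this host partner about as much as they lose TAR, and full-length R269A/K273A also loses it in cells. LEDGF binding can survive such a loss.

Specify triplicate pull-downs at subsaturating input, comparing equal amounts of the full-length mutants, wild type, binding-competent W235F and binding-defective W235E. Any mutant that passes needs a virion INI1 immunoblot. Recommend revision, requiring either a selective mutant, independent evidence for RNA, or a conclusion narrowed to the importance of the mutated region.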